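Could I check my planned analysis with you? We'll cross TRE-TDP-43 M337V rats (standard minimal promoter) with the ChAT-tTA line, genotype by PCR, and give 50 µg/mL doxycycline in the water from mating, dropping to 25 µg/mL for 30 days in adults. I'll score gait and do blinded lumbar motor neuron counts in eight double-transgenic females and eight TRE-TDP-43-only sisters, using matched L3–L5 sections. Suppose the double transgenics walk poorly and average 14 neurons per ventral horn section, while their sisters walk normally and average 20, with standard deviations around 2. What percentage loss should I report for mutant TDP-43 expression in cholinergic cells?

I'd report about 30% fewer motor neurons per L3–L5 ventral horn section than in the TRE-only sisters, since (20 − 14)/20 is 0.30.

Let me put an interval on that. Taking the standard deviations as between animals, eight rats per group gives a standard error of about 1 for the difference of 6 neurons. The 95% confidence interval is then roughly 4 to 8 neurons, or about 20 to 40%. That's a clear effect, and the poor gait fits with it.

I do pause over whether the sisters are a fair baseline, because a minimal TRE promoter can leak a little without tTA. For that to matter, though, the leak would have to kill an appreciable number of their motor neurons. Basal expression is usually far below induced expression, and these sisters walk normally. Normal gait can't exclude a small loss, but even if the true baseline were 21, your figure would only move to 33%. Both groups also carry the same insertion and share any tTA-independent leak, so it couldn't have produced the gap. I wouldn't adjust for it.

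Average the sections within each rat, compare the eight values per group with a Welch's t-test, and analyze ordinal gait scores with a rank test. Since doxycycline sets the expression level in this Tet-off system, give the regimen with the result: a 30% reduction after 30 days at 25 µg/mL, with 14 ± 2 versus 20 ± 2 neurons per section.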